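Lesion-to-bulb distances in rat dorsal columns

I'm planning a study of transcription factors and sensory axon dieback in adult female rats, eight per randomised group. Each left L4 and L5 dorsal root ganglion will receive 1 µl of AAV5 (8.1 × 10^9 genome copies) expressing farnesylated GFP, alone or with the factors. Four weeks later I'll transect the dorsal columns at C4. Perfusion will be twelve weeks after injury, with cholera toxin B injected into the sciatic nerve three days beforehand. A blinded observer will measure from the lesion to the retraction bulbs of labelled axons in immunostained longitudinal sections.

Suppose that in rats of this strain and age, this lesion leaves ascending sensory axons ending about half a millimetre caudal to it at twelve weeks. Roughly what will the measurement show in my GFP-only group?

I start by asking whether the axons I would see are representative of those that end half a millimetre from the lesion. They have to carry label several centimetres from the lumbar ganglia to C4. Farnesylated GFP associates with membranes and labels long axons well, and sixteen weeks of expression is ample time to reach their tips. Many L4 and L5 afferents terminate lower in the cord, but those simply won't appear in sections around C4. The ones that do are the long ascending fibres of interest. Incomplete transduction should therefore reduce the number of bulbs without much shifting their position.

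Next I wonder whether injecting the ganglia acts as a conditioning lesion, making the controls retract less than untouched rats would. Needle damage can switch on injury genes in some neurons. To move the mean substantially, though, it would have to produce a strong, lasting growth response in a large share of the labelled cells. A 1 µl injection four weeks before the lesion is a much weaker stimulus than cutting the sciatic nerve, so I expect a small effect at most. The sciatic tracer injection comes only three days before perfusion, long after the main dieback and scar formation, and is unlikely to move established endings appreciably.

Finally, I consider the measurement itself. Processing might shrink the tissue by roughly 10 to 20%, which amounts to only 50 to 100 µm. Measuring from the lesion centre rather than its caudal border could add more, particularly with a cavity, so I would use the same landmark that defines the half-millimetre figure.

I expect the GFP-only group to show retraction bulbs averaging roughly 0.5 mm caudal to the lesion, with individual endings scattered a few hundred micrometres either side and essentially none crossing a complete transection.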